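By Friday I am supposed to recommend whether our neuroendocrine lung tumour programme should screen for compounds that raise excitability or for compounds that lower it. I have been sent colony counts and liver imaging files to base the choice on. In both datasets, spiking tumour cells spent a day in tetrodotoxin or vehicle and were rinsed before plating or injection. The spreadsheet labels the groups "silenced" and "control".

That "silenced" label could send the whole screen in the wrong direction. These cells grew after release from block, when compensation may have left them unusually active. Greater growth could then tempt me to recommend activators when we need inhibitors.

I will relabel the group "washout" and request colony assays comparing vehicle, washout and 1 µM tetrodotoxin kept on throughout. Because rebound is only an inference, I also want a phospho-CREB time course spanning drug removal. If maintained block reduces colonies, I will favour inhibitors. Friday's recommendation is to run that test first.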